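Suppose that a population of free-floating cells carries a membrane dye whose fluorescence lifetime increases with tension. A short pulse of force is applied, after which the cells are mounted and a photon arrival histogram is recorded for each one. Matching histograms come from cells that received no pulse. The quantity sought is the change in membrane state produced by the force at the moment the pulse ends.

Let the resting lifetime be τ0 and the initial rise be Δ. Assuming, for illustration, exponential recovery with time constant T, a live cell imaged after delay t gives

τ = τ0 + Δ·exp(−t/T).

If mounting takes 3T, about 95% of the rise is lost, however precisely we measure.

Flipper-TR lifetime differences can remain after fixation. Fixing at an earlier time tf therefore gives

τ(fixed, pulsed) − τ(fixed, resting) ≈ r·Δ·exp(−tf/T),

where r is the fraction retained. Three rules follow.

First, minimize tf. Stain living cells beforehand with 1 µM probe for 40 minutes at 37 °C, then fix immediately after the pulse in 4% paraformaldehyde for 15 minutes at room temperature.

Second, fix resting cells identically, since fixation might shift the baseline. For both groups, take τ from the component with most photons in a biexponential fit.

Third, verify that r is positive, since few systems have been tested. Cells fixed while swollen in half-strength saline should exceed fixed isotonic cells. Because r remains unknown, live calibrations cannot convert the difference into absolute tension.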